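A glance at late recordings suggests that the insecticide lotilaner only ever reduces current through fly GABA receptors. In fact, when it first arrives with a low dose of the transmitter, the current grows. Inhibition appears on subsequent applications.

Similarly, a larval fly gut examined a day after the protein dynamin is blocked seems to retain little fat. Hours earlier it was laden with droplets, which possibly recede because uptake also fails. These cases share a pattern: the eventual state hides the initial response.

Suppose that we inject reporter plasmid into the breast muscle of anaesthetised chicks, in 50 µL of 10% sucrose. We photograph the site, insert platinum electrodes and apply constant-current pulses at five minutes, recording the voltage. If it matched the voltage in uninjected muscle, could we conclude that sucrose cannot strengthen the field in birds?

This design judges a provoked change by one delayed reading, which cannot distinguish an absent effect from a finished one. A brief conductance drop would escape notice just as the enlarged current and the droplets do, and a useful carrier might be discarded.

In mice, that drop is about 40% smaller after a minute and absent by five, probably because ions enter and the bolus disperses. Waiting forfeits field strength and expression. Chick muscle may behave similarly, but needs testing. Measure baseline conductance, then pulse separate muscles immediately, at one minute and at five, comparing conductance and expression. If the gain appears only early, always pulse directly after injection.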